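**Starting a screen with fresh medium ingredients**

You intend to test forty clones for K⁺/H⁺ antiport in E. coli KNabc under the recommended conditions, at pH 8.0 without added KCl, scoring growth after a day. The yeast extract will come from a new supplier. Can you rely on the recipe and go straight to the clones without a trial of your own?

Check the batch first. The recipe is the right choice, since 87 mM KCl lets negatives grow and pH 8.5 can suppress positives. However, rescue probably draws on potassium in the tryptone and yeast extract, and their composition varies.

1. Prepare 1.0% tryptone, 0.5% yeast extract and 100 mM HEPES–Tris at both pH 7.0 and pH 8.0, omitting KCl and NaCl.
2. In the neutral broth, bring strains carrying empty vector, RDD or UmpAB, and Halomonas alkaliphila NhaD to an OD600 of 1.0.
3. Subculture at 1% into each broth for 24 hours at 37 °C.
4. Require growth of all three at pH 7.0, and of RDD or UmpAB alone at pH 8.0. Rescue by NhaD means the test isn't potassium-specific.
5. If they don't separate, try altering pH or KCl and repeat.

Even a good batch may miss K⁺-only, low-affinity or weakly expressed antiporters. Once the controls separate, screen the forty beside them, and verify hits in everted vesicles with sodium-free KCl.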